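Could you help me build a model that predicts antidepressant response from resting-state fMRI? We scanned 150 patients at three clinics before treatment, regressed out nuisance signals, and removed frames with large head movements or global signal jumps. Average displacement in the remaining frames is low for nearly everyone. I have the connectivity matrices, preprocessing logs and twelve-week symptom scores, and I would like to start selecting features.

First check whether connectivity tracks lost frames, or your model may learn data loss. Displacement averaged over surviving frames omits the worst movements, so it can look harmless in heavily scrubbed patients.

Within each clinic, correlate every connection across patients with mean displacement, number of scrubbed frames and proportion retained. Shuffle each measure across patients to build its null distribution of correlations, and aim for over 95% overlap between observed and null densities on all three. If any fails, revisit denoising or exclusions and retest. Fix those choices before opening the symptom scores.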